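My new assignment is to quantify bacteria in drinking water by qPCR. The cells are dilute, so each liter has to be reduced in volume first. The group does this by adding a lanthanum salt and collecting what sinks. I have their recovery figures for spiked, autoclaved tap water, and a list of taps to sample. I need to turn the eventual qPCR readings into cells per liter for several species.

Applying those recovery figures directly could make me badly underestimate the bacteria. In water straight from a tap, lanthanum alone may achieve no concentration, probably for lack of alkalinity. Moving the pH around between 7 and 9 will not help.

I need to bring each sample to 20 mM sodium bicarbonate (1.68 g/L) first, and follow with 0.2 mM lanthanum chloride. After 20 minutes of mixing and 60 of settling, I will take off the upper nine tenths, save a portion and resuspend the rest evenly.

Even then, some species may be captured almost completely and others less than half. Little validation exists, so I will spike each target into our unautoclaved water and compare replicates with 0, 10 and 20 mM bicarbonate. Capture is the copies in the whole floc phase divided by the copies in both phases together. Around 10% is simply the volume I kept, and I am looking for over 60%. For cells per liter, each species needs its own overall recovery, measured against a directly extracted spike. Poor capture would send me to filtration.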